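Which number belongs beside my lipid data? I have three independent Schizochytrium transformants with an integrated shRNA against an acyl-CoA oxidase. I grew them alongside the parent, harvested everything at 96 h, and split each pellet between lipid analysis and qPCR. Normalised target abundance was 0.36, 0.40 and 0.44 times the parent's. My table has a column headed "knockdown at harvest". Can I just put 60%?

Match the age of the RNA sample to the age you want to describe. Your RNA came from the harvest pellets, so they match, and 60% is the right entry.

Use the ordinary calculation, K = 1 − R_shRNA/R_parent, where R is normalised transcript abundance. Your transformants give 64%, 60% and 56%, for a mean of 60% and a standard deviation of 4 percentage points. State in the legend that these are three independent transformants compared with the parent at 96 h.

People get into trouble when they use a 24 h reading to describe the end of a run. In this organism, shRNA repression slackens over a culture even with a steady promoter, possibly because there is no RNA-dependent RNA polymerase to reinforce it. Someone holding only early data would take off about 20 points as a rough forecast for 96 h.

Whatever decline occurred in your flasks is already included in your measurement, and a deduction would count it twice. Keep both the column heading and the number as they are.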